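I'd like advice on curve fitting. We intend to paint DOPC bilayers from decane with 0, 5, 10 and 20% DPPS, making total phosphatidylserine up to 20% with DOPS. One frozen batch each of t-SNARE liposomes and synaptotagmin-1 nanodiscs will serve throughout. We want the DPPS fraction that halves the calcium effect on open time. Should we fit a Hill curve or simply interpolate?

Variation between protein preparations would be most people's concern, and your single batches remove it. The weak point is a dose axis taken from what was weighed out. Once a substance exceeds its solubility, adding more raises the nominal dose without raising the delivered one, and the curve flattens for reasons unrelated to biology.

Decane holds DPPS badly, so your surviving membranes would probably contain less than their labels claim. Either fit could then overestimate the fraction required, or find no dependence. Nor could you build the series from DOPS alone, because saturated packing is what you are titrating.

Prepare every point, including zero, from water. Take 5 µL of a 30 mM lipid suspension plus 1 µL of t-SNARE liposomes, and give it an hour under vacuum on the aperture. Wet it with trans buffer, open the plugged hole by pressing on the cup, add cis buffer, and seal with a decane-dipped brush. Then interpolate, since four points constrain a Hill curve poorly. Report the fractions as nominal, because the method is supported only functionally, at 20%, and your intermediate mixtures still need validation.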